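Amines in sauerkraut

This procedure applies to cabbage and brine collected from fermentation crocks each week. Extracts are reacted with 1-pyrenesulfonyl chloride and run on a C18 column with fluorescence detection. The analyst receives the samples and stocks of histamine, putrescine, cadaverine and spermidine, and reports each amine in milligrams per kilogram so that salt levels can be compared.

1. React with a few hundredfold reagent excess (pH 9.6, 60 °C, 15 minutes), then add proline to quench. Excite at 350 nm and monitor 486 nm, where pyrene excimers, including histamine's, emit.

2. Chromatograph each amine singly at several levels beside a reagent blank, inspecting the complete trace. Linear polyamines appear once, but fully labelled histamine can appear as three well-separated peaks of equal, doubly labelled mass. This pattern has had little independent confirmation, so establish it locally.

3. Retain every excimer peak that follows concentration and is absent from the blank. Early histamine peaks can pass for impurities.

4. Separate cadaverine from the histamine peak directly following it to a resolution of at least 1.5, because overlap exaggerates cadaverine.

5. Use histamine's combined area for both calibration and samples. Measuring only its tallest peak wastes signal and gives errors when the proportions shift.

6. Compare spiked-sauerkraut and solvent slopes, since matrix can suppress response. If they differ, add standards before extraction and take intercept over slope. Verify recovery with independent spikes, as losses can persist.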